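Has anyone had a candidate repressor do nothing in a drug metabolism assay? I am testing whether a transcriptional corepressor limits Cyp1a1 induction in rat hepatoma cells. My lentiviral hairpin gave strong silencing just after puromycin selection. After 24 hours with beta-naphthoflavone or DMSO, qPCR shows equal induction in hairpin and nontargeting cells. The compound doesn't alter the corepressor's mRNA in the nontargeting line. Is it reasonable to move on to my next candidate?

**Best answer:** First run the corepressor primers on your compound-treated hairpin samples. A silenced message can reappear during stimulation even when the same treatment leaves it untouched in controls. Neither of your checks shows that you still had a knockdown at harvest.

Use the RNA from the Cyp1a1 assay, including both lines with and without compound. Work out ΔCq (corepressor minus reference), followed by 2^−(ΔCq_hairpin − ΔCq_nontargeting) within each treatment. That gives the fraction left. Test the line-by-treatment interaction on ΔCq, and graph everything against the nontargeting DMSO group.

A fraction that is low in DMSO but close to 1 with compound makes your negative uninterpretable. In that case, knock the gene out so the answer no longer depends on RNAi, and see whether overexpression reduces induction. If message and protein both stay down throughout exposure, check that your dose isn't saturating before moving on.

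The evidence for this behavior is limited to mRNA in a different system, so treat it as a possibility that one qPCR plate can check.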